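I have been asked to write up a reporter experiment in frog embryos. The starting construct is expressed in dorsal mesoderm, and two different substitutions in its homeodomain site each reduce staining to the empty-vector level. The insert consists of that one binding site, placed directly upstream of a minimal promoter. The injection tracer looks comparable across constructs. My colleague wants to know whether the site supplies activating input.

Could these substitutions mislead me? In a multisite enhancer, local damage can disable other inputs that would work if the whole neighborhood were gone. There I would compare a regional deletion, pursue disagreement with mutant and unmutated inversions, and mutate neighbors alone and with the substitution to look for a repressor.

This insert, though, is a single site. It has no remaining enhancer to disable and no neighboring repressor site to lose. Deleting it just recreates the empty vector. I will take the ordinary reading and report that the site activates this reporter.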